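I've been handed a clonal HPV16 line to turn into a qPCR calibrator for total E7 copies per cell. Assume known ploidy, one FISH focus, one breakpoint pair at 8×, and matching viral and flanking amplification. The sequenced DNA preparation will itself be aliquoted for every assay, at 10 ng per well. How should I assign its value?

Changes with passage would normally concern me, but everyone will be using the very DNA that was sequenced. I do notice that I'm taking a pooled count from a line with only one mapped site. Pooled counts mislead when they're credited to one contributor and others lie hidden. A virus-only array could well accompany the mapped virus-host array here, and would make the total an overestimate for that site.

But my label will say total E7 copies per cell. A copy contributes to both sequencing depth and qPCR whichever array holds it, so dividing the copies among arrangements couldn't change the value.

I'll use the ordinary calculation, multiplying ploidy by depth over E7 and dividing by baseline host depth. Then I'll record the estimate with its uncertainty and make the aliquots.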